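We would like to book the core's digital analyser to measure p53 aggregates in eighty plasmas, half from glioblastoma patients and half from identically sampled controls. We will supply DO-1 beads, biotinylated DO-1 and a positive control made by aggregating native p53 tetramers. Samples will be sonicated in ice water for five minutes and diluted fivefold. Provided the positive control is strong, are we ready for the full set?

Thanks for the details. We notice that your target is multimeric even before it aggregates. Identical capture and detection antibodies screen out monomers, but natural complexes can pass through that screen because they offer spare binding sites.

Expect high readings in your controls, probably from ordinary p53 dimers and tetramers. You could use up eighty specimens and wrongly find little difference between groups.

Please book a small run first, and bring biotinylated PAb240 as well. It recognises a region that opens up on unfolding, and on DO-1 beads it tells patients from controls much more clearly. A strong positive control cannot make this choice, because recombinant aggregates flatter DO-1 detection. We will run ten cases and ten controls with each detector at 0.3 µg/mL, then commit the remainder to the pair giving clear separation and near-blank controls.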